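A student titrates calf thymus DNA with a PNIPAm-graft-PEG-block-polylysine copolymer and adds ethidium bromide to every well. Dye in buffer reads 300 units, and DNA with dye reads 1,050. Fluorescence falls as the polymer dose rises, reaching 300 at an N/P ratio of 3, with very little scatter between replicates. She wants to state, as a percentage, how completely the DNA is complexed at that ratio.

The customary calculation subtracts dye alone from everything and gives 100% exclusion, but it assumes that adding polymer leaves the background unchanged. This type of copolymer can remove around a quarter of ethidium's fluorescence by itself.

Call the dye reading B and the quenched fraction q. The background under a polyplex sample is then B(1 − q). If accessible DNA adds a signal A, the sample reads S = B(1 − q) + A. Whenever S equals B, it follows that A = qB. The light gained from DNA has simply replaced the light lost to quenching.

To isolate A, measure B(1 − q) directly. For each polymer concentration, prepare an identically treated well lacking only DNA, read it on the sample plate, and call it P. Dividing by the net signal of free DNA, whose reading is D, gives:

Relative dye accessibility = 100 × (S − P)/(D − B).

If her P were 225, accessibility would be 100 × 75/750, or 10%. The one-quarter figure is tentative, so she needs her own blanks before quoting a number, and a retardation gel to confirm binding.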